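Round, activated microglia shine when mixed rat brain cultures are stained with the lectin IB4, while branched ones can sink into the background. A lectin count therefore runs low, and totals need an antibody that labels both shapes. Any detector that favours one form can turn a subset into an apparent total.

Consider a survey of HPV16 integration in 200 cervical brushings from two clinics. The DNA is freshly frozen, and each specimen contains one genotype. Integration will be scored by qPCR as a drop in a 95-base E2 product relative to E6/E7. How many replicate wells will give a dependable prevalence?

Here too, one narrow signal stands for a varied population, and repeating it only makes the undercount more precise. Breaks within the E2 product correspond to the round cells. Breaks that spare it, whether in E1 or the late genes, correspond to the branched ones, because a product loses signal only when its own template is interrupted. Expect a quarter or more of integrations to be missed.

Spend wells on coverage first. Tile E1, E2, E4/E5, L2 and L1 with five amplicons of 1–2 kb, similar in length and with minimal gaps. Give each a longer extension and its own standard curve. Divide each count by E6/E7, and provisionally call integration when the smallest ratio is 0.9 or less. Then choose the replicate number from the scatter of that ratio in intact controls, lowering the cutoff if they fall beneath it.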